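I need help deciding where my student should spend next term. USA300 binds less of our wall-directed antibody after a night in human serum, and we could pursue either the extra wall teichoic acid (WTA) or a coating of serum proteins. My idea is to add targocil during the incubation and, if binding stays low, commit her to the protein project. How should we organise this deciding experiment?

A quick verdict could discard WTA without having tested it. After 16 hours in serum, USA300 given 128 µg/ml targocil still carries more D-alanylated WTA than broth cells. Use 64 µg/ml tarocin A1 or 128 µg/ml tunicamycin throughout, since either prevents the rise. Measure WTA from equal cell numbers in starting broth, serum alone and treated serum. Persistently low binding counts against the extra polymer only, as the original WTA remains. Redirect your student once serum alone shows a rise, treated cells stay viable at the starting level, and binding still stays low.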